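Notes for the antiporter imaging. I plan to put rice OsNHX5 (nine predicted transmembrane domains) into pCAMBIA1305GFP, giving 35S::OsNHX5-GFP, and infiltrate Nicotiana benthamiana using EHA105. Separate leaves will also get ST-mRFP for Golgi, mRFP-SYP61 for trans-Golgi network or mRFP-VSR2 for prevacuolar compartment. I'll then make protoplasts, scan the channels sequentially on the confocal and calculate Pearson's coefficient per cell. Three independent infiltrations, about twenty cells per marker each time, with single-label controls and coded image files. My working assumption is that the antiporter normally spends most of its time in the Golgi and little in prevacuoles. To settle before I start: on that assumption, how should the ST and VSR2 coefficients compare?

Both comparisons use the same GFP fusion and red fluorophore, so the question is which errors might affect them unequally.

The C-terminal GFP could disturb folding or sorting, and strong expression could push protein into other compartments. To reverse the ranking, however, most of the fusion would have to leave the Golgi for prevacuoles. A tag on the soluble tail is commonly tolerated by such transporters, and misfolding would more likely produce a recognisable endoplasmic reticulum network. Loss of transport activity alone need not change its location. Choosing modestly expressing cells limits the concern.

The markers also differ in brightness, punctum number and mobility. Golgi movement between sequential scans would lower the ST coefficient, while chance proximity and shared dark background can raise the VSR2 value. With line-by-line switching and consistent cytoplasmic masks, these effects are unlikely to erase the contrast between a main residence and a minor one.

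On the stated assumption, the ST coefficient should be clearly higher than the VSR2 coefficient. Rough expectations are 0.6 to 0.8 for ST and 0.1 to 0.4 for VSR2, although the ordering is firmer than the numbers. The coefficients describe spatial overlap and should not be read as fractions of time spent in each compartment.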